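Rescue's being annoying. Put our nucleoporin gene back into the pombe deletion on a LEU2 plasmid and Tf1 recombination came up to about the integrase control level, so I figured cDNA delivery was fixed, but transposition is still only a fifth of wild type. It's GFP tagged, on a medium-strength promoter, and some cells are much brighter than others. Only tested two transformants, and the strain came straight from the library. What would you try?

Don't count delivery as fixed yet. If your control is the frameshift, matching it suggests partial rescue, because Tf1 integrase protein promotes recombination even without catalysis. With delivery restored, expect at least the level of a stable, catalytically dead integrase, roughly 1.5 times the frameshift. Patches can saturate, so measure both controls by dilution plating. Also compare the frameshift element in rescued and wild-type cells, and blot for Gag and integrase.

I'd integrate a single untagged copy of the nucleoporin gene under its own promoter at leu1. The uneven brightness suggests variable plasmid copy number, and both too little and too much nucleoporin could limit rescue. GFP may also impair function, so integrate a tagged version alongside. Assay four to six isolates of each quantitatively, with wild type and the empty-vector deletion.

If both constructs rescue, it was dosage, and if only the untagged one does, it was GFP. If neither does, suspect a second mutation or an effect on a neighbouring gene. Check the deletion by PCR and start a backcross now, so you have clean segregants ready.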